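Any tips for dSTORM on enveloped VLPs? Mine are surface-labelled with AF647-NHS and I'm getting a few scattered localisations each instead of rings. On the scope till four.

Make fresh imaging buffer first, since it is the quickest fix, although sparse labelling is my main suspect. While someone fetches it, look at an untouched field at low power. Dim spots that bleach in one to three steps carry too few dyes, or are just labelled protein. Bright spots that vanish for good at high power point to the buffer.

Use 50 mM Tris at pH 8, 10 mM NaCl, 10% glucose, 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and about 50 mM fresh MEA. Check the final pH, fill and seal the chamber, and replace it after an hour or two.

Focus at low power in TIRF, then image at roughly 2 to 5 kW/cm² with 10 to 20 ms exposures for 20,000 to 40,000 frames. Bring in a little 405 nm light as blinking thins out. If the raw movie shows plenty of blinks but the reconstruction doesn't, loosen the rejection filters and correct drift. An AF647 antibody adsorbed to a spare coverslip makes a quick control: if it blinks repeatedly, your buffer and lasers are fine.

If the particles are dim, spend the remaining time saving good settings, then relabel. Envelopes can offer few amines, so remove free protein and Tris by SEC, use 100 to 200 µM freshly dissolved dye at pH 8.3 for an hour, and repeat the SEC. Should that stay sparse, try AF647 wheat germ agglutinin or a labelled antibody against an abundant surface protein. If either is handy, you could stain on the coverslip today, using about 5 µg/ml for 20 to 30 minutes after a BSA block.

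Even a well-labelled 100 to 150 nm shell looks like a filled disc with a slightly brighter edge in 2D. Judge success by round clusters of the right diameter with hundreds of localisations, as clear rings usually need a central slice through 3D data. If yours are Gag VLPs, check that those clusters coincide with Gag in a second colour (Gag-GFP, or anti-Gag after fixing and permeabilising), because co-purified vesicles are the same size and can take most of an amine-directed label.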